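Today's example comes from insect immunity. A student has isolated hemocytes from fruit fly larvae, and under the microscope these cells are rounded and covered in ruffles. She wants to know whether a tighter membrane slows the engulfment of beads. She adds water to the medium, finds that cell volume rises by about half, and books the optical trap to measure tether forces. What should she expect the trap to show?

You probably want to say that the force rises, as though the cell were a balloon. But ruffles can apparently open at almost constant tension, so a cell can grow without getting tighter.

Work out the area first. For a rounded cell, the area ratio is the volume ratio to the two-thirds power, so she needs about 30% more surface. If her ruffles hold comfortably more than that, her starting prediction should be an unchanged force.

That expectation comes from neutrophil-like cells, and labs disagree, so you would have to test it in hemocytes. Pull tethers from each cell before and after dilution, measure volume at matching times, and run an isotonic sham. Square the force ratio to get the apparent tension ratio, assuming constant bending rigidity. Collect enough pairs to resolve the smallest rise you care about.

If force stays flat, try stronger dilutions while checking that the cells remain intact. And if engulfment slows without a measured rise, you have no grounds to credit tension. Shape and osmotic side effects remain candidates.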